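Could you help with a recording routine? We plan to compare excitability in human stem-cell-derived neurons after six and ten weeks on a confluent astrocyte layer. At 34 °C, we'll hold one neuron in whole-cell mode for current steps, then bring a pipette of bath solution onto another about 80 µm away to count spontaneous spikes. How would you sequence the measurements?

Most people would worry about potassium from the second pipette depolarising the first cell, but your filling solution takes care of that.

I would think instead about the mechanical work being done on a living network shortly before you ask how it normally behaves. Cells respond quickly to our tools, and we tend to attribute the outcome to the cell type. Primary vascular cells have a reputation for expressing plasmids badly, for instance, probably because transfection itself rouses their defences against foreign DNA.

Your intrusion is the stream from the tip and the dent it makes. In dense rat cortical cultures at room temperature, approach and sealing start a calcium wave, even with bath solution, and responding neighbours stay more excitable for minutes. For your cells and temperature this is only a suspicion. But if older cultures carry such a wave better, you could mistake its effect for greater intrinsic excitability.

Approach at the lowest workable pressure, and allow 10 minutes after the last seal or failed attempt. Then count spontaneous spikes, and run the steps last. Don't judge recovery by input resistance, which misses this effect. First, though, test a few pairs at each age: compare the settled first cell's threshold and gain before the second approach with values 2, 5 and 10 minutes after sealing. Adopt a single delay long enough for both ages to return to baseline.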